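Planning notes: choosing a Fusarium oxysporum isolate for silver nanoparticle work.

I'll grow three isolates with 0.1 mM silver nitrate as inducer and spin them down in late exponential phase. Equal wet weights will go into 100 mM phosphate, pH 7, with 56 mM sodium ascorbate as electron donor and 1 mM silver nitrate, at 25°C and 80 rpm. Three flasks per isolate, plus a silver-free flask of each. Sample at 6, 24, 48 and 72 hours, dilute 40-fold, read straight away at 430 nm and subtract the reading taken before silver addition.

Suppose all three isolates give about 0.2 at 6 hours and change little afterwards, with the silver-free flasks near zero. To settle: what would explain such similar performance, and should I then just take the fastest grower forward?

Could the mixture make particles by itself? Yes: ascorbate reduces silver within minutes at pH 7, and I have a 56-fold molar excess. A diluted reading of 0.2 means about 8 undiluted, roughly the order expected if much of the 1 mM silver became nanoparticles. Every flask would therefore plateau early at a similar level, whatever the isolate. Silver-free flasks cannot reveal this because they have nothing to reduce.

I'll run ascorbate and silver without fungus, expecting rapid colour, then compare washed biomass or filtrates without ascorbate, alongside fungus-free and heat-killed controls.

Chemical reduction most likely explains the tie, so I won't choose the fastest grower on these readings.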